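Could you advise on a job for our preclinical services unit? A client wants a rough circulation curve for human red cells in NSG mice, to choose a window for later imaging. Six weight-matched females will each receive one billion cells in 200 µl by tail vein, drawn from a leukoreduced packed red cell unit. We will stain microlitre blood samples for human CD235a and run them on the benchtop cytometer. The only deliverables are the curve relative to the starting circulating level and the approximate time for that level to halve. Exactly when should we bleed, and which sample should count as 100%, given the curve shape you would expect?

NSG mice lack functional lymphocytes but retain liver and spleen macrophages, which remove human red cells efficiently. Without macrophage depletion, the likely curve is a steep fall over minutes to a few hours, followed by a low tail. Daily sampling would miss it. Even a baseline at 15 or 30 minutes risks following substantial loss, so that the reported halving time describes only the survivors.

The baseline must nevertheless follow mixing. Mouse blood recirculates several times a minute, making two minutes a reasonable compromise. A calculated starting value would be less reliable, since it depends on assumed blood volume and complete injection. Normalizing each mouse to its own early sample removes both uncertainties. Blood from the injected tail could contain leaked inoculum, so another site is preferable.

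One billion cells among roughly fifteen billion mouse red cells should start near 6%, which is easily counted well into the decline. The injected volume dilutes both populations equally, so the human-to-mouse cell ratio is unaffected. Ten samples of about 2 µl are a small loss, allowing every mouse to provide a whole curve. Storage damage may steepen the first phase, but that is part of this product's behaviour, and leukoreduction makes donor white cells irrelevant.

A single exponential would blend the fast phase with the tail, so halving is better read from the points on either side of 50%.

Stagger injections and take saphenous samples at 2, 5, 10, 20 and 40 minutes and 1, 2, 4, 8 and 24 hours. Set each mouse's two-minute human-to-mouse ratio as 100%, and interpolate its first crossing of 50%. A fast fall with a low tail is very likely. Halving within about an hour is plausible but less certain.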